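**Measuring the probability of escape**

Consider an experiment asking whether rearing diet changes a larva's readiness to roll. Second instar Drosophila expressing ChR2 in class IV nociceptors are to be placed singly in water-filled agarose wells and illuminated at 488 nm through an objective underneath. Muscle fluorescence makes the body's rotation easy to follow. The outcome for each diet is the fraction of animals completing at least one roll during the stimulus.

Whether a viewing arrangement is suitable depends on what is being scored. In this preparation, approximately 80 percent of rolls present muscles contracting into the C-bend, although the two rolling directions occur about equally. An investigator timing relaxation therefore gets far fewer usable recordings than the number of rolls would suggest.

Here, however, each animal contributes a yes or a no. A completed roll counts the same whether the muscles facing the lens are shortening or lengthening, so the unequal views remove nothing from the data.

The ordinary procedure applies. Define a roll in advance as a full rotation about the long axis. Hold larval stage, well dimensions, light intensity and stimulus duration constant, and give both groups the same retinal supplement. Score the movies without knowing the diet, then divide the number of larvae that roll by the number tested. Allow plenty of animals, because only a small proportion roll in this preparation.

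Keep the illumination from below, count every larva that rolls, and compare the two fractions with their confidence intervals.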